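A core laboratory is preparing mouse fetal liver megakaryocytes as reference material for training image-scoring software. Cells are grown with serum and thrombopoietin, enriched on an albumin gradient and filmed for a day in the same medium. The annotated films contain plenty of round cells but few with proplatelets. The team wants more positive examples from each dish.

Each positive example requires a mature cell, almost always in G1. Maturity requires endomitotic cycling, so grow cells in serum first. Continued serum encourages cycling, whereas withdrawal apparently holds them in G1.

It follows that washing into warm, serum-free DMEM immediately after enrichment should yield more positives within 24 hours. This extends to marrow cells, even without their normally necessary hirudin.

Because findings across laboratories conflict, test both media on three independent preparations with thrombopoietin fixed, checking survival, positive counts and percentages. Retain serum examples, since starvation alters tip shape.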